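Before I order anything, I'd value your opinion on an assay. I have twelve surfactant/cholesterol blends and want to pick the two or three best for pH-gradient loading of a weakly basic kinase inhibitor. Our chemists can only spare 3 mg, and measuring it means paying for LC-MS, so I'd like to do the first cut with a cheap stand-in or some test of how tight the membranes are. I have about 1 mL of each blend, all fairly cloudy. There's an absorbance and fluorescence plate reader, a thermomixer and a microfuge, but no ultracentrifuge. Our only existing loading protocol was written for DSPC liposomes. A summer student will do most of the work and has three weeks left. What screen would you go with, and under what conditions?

I'd use acridine orange quenching. This cheap weak base accumulates in acidic vesicles and dims, so no separation is needed.

Prepare vesicles with 250 mM ammonium sulfate inside, remaking any formed in plain buffer, and exchange 100 µL into isotonic HEPES saline, pH 7.4, using microfuge desalting columns. Dilute to equal surfactant concentration, until barely cloudy, with 2 µM dye. Read in black plates at 490 nm excitation and 530 nm emission.

Compare 25, 37, 45 and 60 °C at 10, 30 and 60 minutes, cooling before reading, because DSPC temperatures can collapse niosome gradients. Finally, add 50 mM ammonium chloride to cancel the gradient, and rank blends by the fractional rebound and how well it persists.

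Confirm the best three by LC-MS with 100 µg of inhibitor each, booking week three now.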